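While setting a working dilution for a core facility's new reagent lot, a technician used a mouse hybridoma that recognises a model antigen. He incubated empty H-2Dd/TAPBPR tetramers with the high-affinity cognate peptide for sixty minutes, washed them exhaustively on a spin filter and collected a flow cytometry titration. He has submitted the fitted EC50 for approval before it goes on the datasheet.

Sixty minutes is too brief for H-2Dd that starts out bound to TAPBPR, however good the peptide. His washes removed only released chaperone, so the EC50 probably reflects unfinished loading. It may be inflated two- to threefold, though that estimate rests on a single peptide. Approval should wait for a fresh aliquot loaded overnight at 4 °C with peptide in tenfold molar excess over monomer. After blocking and washing, he should show by SDS-PAGE that it lacks the 45–50 kDa TAPBPR band of a peptide-free control, and then titrate again.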